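Near-identical bacterial genomes are easily misread as evidence of a common source. With shallow sequencing, the resemblance can come from software that deletes sequences seen fewer than five times, removing real differences along with the errors.

An amyloid screen can be equally misleading if it accepts only protein aggregates that fall apart on boiling, because the sturdiest partly survive and get scored as negative. In each case, the scoring rule manufactures an absence.

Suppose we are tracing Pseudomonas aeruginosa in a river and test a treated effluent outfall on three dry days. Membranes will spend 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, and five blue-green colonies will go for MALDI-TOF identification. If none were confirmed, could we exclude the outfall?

Only candidates with one prescribed trait get tested, so real ones lacking it will seem absent. Colour acts here as the count cutoff and boiling requirement do above, and could wrongly clear the outfall. Most true effluent colonies are brown-tinged, while plain blue or green ones usually belong to other species. Five negatives would be unsurprising even with plenty present, so work as follows.

1. Pick brown and mixed colonies as well as blue and green.
2. Restreak directly on the same agar and incubate as before. This cheaply eliminates around a quarter of picks but hardly any P. aeruginosa.
3. Identify those regrowing in these shades by MALDI-TOF before judging the outfall.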